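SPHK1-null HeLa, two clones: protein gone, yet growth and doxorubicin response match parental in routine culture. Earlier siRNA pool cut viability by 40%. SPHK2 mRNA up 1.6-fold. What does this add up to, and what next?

Most likely, SPHK1 is dispensable for growth and doxorubicin response in these conditions, and the siRNA toxicity was off-target. Adaptation during cloning comes next, followed by masking by serum S1P. Serum supplies the enzyme's product, which might cover for the knockout, although that alone would not explain why the siRNA was toxic in the same medium. A 1.6-fold rise in SPHK2 mRNA is weak evidence of compensation and could be clonal variation.

I would work in this order:

1. Transfect the original pool into parental cells and both clones, alongside non-targeting siRNA, and read viability at 72 h. Killing in true nulls establishes an off-target effect. Include the individual duplexes if you have them.
2. If only parental cells suffer, test for adaptation with acute CRISPR in a bulk population or PF-543 at 0.1 to 1 µM. Rescue with siRNA-resistant SPHK1 would confirm an on-target effect.
3. Measure S1P, sphingosine and ceramides by LC-MS/MS. If S1P is preserved, knock down SPHK2 in all three lines. Selective harm to the clones would support redundancy.
4. Repeat growth and a full doxorubicin curve in delipidated or charcoal-stripped serum alongside ordinary serum, adding a clonogenic assay to catch differences in long-term survival. These treatments remove other lipids too, so if a difference appears, check whether adding back albumin-bound S1P erases it.

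Sequence the edited alleles and check that your antibody would detect a truncated product, since residual protein could confound the first test. If the pool kills verified nulls and lipid-depleted serum reveals nothing, accept the negative result and stop building on the siRNA phenotype.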